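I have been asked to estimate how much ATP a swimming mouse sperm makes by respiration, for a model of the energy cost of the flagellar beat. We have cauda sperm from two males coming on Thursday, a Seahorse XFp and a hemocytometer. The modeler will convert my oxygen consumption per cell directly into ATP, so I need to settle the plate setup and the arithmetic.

The usual first move would be to stick down a million sperm per well, but tethered cells aren't swimming. Left loose, that number gives little signal, because the instrument reads only 2 µl of the 200 µl.

I will therefore load about 8 × 10⁶ unattached sperm per well. Mixing restores oxygen between readings even at that density, which I can confirm in the raw trace. Afterward I will mix, count and calculate rate per sperm = measured rate / (sperm per µl × 2 µl). Using the whole well's count would make the ATP estimate about 100-fold too low.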